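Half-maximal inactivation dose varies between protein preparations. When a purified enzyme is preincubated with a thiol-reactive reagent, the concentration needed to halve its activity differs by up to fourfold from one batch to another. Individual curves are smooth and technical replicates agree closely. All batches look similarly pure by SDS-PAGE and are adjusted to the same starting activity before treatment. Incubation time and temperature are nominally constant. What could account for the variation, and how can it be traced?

The likeliest cause is variable carryover of a reducing agent such as DTT, mercaptoethanol or TCEP, which consumes the reagent before it reaches the enzyme. It is invisible on a gel, and matching batches by activity means adding different volumes of stock, and therefore different amounts of storage buffer. Thiol reductants also oxidize during storage, so identical recipes need not stay equivalent. Desalt every batch into the same degassed, reductant-free buffer immediately before treatment.

Next is a difference in active fraction. Equal activity does not mean equal protein, and a batch containing more inactive enzyme may contribute extra thiols that soak up reagent. This matters mainly when the half-maximal dose is near the total protein thiol concentration. Compare specific activities, and work at lower enzyme concentration so that the reagent is in large excess.

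Third, the cysteines may differ in oxidation state, or in protection by copurified ligand. Treat with 5 mM DTT for 30 minutes, provided the enzyme has no essential disulfides, and desalt thoroughly. Finally, if batches were tested on different days, suspect hydrolysed reagent or small pH differences, since reactivity depends on the thiolate fraction.

The quickest way to separate these is to test the two most different batches side by side with one fresh reagent stock, each as supplied, desalted, and reduced then desalted. Agreement as supplied points to day-to-day handling. Convergence after desalting implicates the buffer, while convergence only after reduction implicates oxidation. To confirm carryover, add protein-free ultrafiltrate from the resistant batch to the sensitive one and see whether protection transfers. Ellman's reagent on that filtrate will estimate the leftover reductant. If the gap survives both treatments, vary enzyme concentration and check intact mass for modifications.

For future comparisons, measure inactivation time courses at several doses, quench at defined times, and report the second-order rate constant (kinact/KI). A half-maximal dose for a covalent reagent depends on exposure time, so it is a fragile way to compare preparations.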